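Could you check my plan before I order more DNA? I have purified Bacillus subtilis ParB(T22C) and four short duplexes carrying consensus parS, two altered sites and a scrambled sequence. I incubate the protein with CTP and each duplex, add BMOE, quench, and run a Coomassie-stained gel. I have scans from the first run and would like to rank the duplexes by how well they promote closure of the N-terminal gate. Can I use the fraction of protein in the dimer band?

Yes, dimer fraction suits this experiment. It becomes misleading when used to estimate chromosome association in cells, where much of the localized ParB apparently has an open gate and hydrolysis mutants close largely without parS. You are working with purified protein, which gives a clear T22C dimer with CTP and parS, and closure is the very property you want to rank.

1. Hold the protein, CTP, magnesium and duplex concentrations constant. Keep thiol reducing agents out of the reaction buffer, because they consume BMOE.
2. Include reactions without DNA, without CTP and without BMOE.
3. Confirm that consensus parS separates clearly from the scrambled duplex.
4. Sample several incubation times, using the same BMOE exposure for each. A weaker site may catch up with a stronger one by a late endpoint.
5. Calculate dimer / (dimer + monomer) from unsaturated, background-subtracted bands.

Rank the duplexes by how quickly that fraction rises above the scrambled control in independent repeats. You can report the ranking as stimulation of gate closure under your reaction conditions.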